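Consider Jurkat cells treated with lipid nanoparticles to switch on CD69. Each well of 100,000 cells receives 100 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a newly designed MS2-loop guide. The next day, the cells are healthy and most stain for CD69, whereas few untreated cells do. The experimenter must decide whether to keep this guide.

The result is inconclusive, because surplus MPH can switch on a promoter without a targeting guide. Reset dCas9-VP64 : MPH : guide to 0.8 : 0.00625 : 1 by mass, or 80, 0.6 and 100 ng per well. This ratio has had little testing, so vary separately packaged MPH from 100 to 0.1 ng, plus zero, with the other RNAs fixed. Include a scrambled MS2-loop guide at every dose. Judge your guide at the lowest dose that nearly maximises targeting minus scrambled percent positive while scrambled wells resemble untreated ones.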